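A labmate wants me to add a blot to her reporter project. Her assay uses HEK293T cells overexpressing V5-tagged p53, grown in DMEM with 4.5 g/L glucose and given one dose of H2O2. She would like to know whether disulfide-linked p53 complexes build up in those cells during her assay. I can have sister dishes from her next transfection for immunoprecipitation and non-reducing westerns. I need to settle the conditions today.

This is the combination in which medium matters: overexpressed p53 in HEK293T cells gives no clear complexes after a peroxide bolus in high glucose, but plenty after low-glucose culture. If she were asking whether peroxide can ever link p53, I would change the medium. She is asking what accumulates in her own assay, though, and that runs at 4.5 g/L. Bands from low-glucose cells would describe a different experiment.

I'll therefore copy her medium and dose exactly, sampling at about 15 minutes and at her readout time. I'll add an untreated dish and a 15-minute diamide dish, since diamide works in high glucose and will show that I can detect the complexes. After blocking thiols with N-ethylmaleimide and lysing with iodoacetamide, I'll run each pulldown with and without reductant.

I expect bands with diamide and no clear ones with peroxide. That would be a valid answer, which I'd word as no detectable accumulation under her conditions, glucose level included. I'll ask for the sister dishes in her usual DMEM.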